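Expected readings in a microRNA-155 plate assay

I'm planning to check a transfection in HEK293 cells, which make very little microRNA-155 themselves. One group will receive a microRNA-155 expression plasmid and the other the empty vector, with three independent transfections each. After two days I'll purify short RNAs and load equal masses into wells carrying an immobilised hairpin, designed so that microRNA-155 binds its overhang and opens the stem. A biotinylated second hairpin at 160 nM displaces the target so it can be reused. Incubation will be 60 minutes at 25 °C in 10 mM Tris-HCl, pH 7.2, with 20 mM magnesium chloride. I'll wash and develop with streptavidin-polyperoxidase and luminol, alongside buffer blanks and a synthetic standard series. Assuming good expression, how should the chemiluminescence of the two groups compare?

The microRNA-155 wells should be clearly brighter, with the empty-vector wells near or slightly above the buffer blanks.

Each target molecule opens an immobilised hairpin and is then released for reuse as the biotinylated hairpin binds. This leaves biotin on the plate to capture the peroxidase, so more target gives more light.

Unrelated microRNAs are unlikely to contribute much, because opening the hairpin requires both pairing with the overhang and sequence-matched invasion of the stem. Both groups also contain essentially the same background RNAs, so any slight cross-reaction would raise both readings without creating the difference. Read amounts from your standard curve, diluting any samples that exceed its range.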